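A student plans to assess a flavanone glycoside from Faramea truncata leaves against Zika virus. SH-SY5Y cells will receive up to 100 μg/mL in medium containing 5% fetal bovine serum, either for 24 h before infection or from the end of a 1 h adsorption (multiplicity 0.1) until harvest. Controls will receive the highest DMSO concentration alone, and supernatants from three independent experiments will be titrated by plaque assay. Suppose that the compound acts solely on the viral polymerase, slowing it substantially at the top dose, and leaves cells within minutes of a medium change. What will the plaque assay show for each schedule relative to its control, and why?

The deciding detail is whether the compound is inside the cells while viral RNA is being copied. A polymerase inhibitor has no target in uninfected cells, and this one escapes within minutes of the medium change at infection, well before RNA synthesis begins some hours later. At 100 μg/mL, one might also wonder whether damaged cells would simply release less virus. That would require an effect on the host, however, and this compound is specified to act solely on the viral polymerase. Any solvent effect is covered by the DMSO control.

Pretreatment should therefore give essentially the same titre as its control, because attachment, entry and replication all proceed normally.

Treatment after adsorption should give a markedly lower titre at the top dose, with smaller reductions as the dose falls. At a multiplicity of 0.1, only about a tenth of cells are initially infected, so slower genome synthesis reduces both their output and subsequent spread. Serial dilution for titration leaves little compound behind, so the fewer plaques reflect less infectious virus released.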